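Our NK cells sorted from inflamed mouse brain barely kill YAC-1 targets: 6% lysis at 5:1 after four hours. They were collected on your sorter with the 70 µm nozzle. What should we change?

I'd switch to the 100 µm nozzle at about 20 psi and let the cells recover before the assay. The 70 µm setup usually runs near 70 psi, which can stress cells already weakened by brain digestion. Collect into medium with 20 to 50% serum, then rest them for one to two hours at 37°C. Overnight recovery in 5 to 10 ng/mL IL-15 is an alternative, but it also primes killing.

However, 6% at 5:1 can be normal for unprimed mouse NK cells, and inflamed brain can suppress them further. Recount live cells just before plating and add 10:1 and 20:1 ratios. Using 2,000 labelled, log-phase YAC-1 cells per V-bottom well with a flow readout saves effectors. Spin briefly to encourage contact, and aim for spontaneous death below 10%.

To locate the loss, compare splenic NK cells that are magnetically enriched, sorted, or put through your brain protocol and then sorted. Include IL-15-activated splenic NK cells as a positive control. If those fail, check the targets and readout. A drop after sorting implicates the sort, while a drop after processing calls for shorter, gentler digestion.

If only brain cells kill poorly, check their identity. Microglia and macrophages can express NK1.1 and could dilute a CD3−NK1.1+ sort. That may not happen in your model, so confirm that an aliquot is CD45-high, NKp46+ and F4/80−. If it is, the defect is probably biological. When numbers are too low for higher ratios, measure CD107a on unsorted brain leukocytes incubated with YAC-1 cells, though this reports degranulation rather than killing.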